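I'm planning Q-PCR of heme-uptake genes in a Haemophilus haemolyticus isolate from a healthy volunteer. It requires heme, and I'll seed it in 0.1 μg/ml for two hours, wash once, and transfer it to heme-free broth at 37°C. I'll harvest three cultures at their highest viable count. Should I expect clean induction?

You are relying on a head count to certify cells with a lean upbringing. Earlier hardship can linger in cells that are fully alive. Crowded mouse melanoma cultures stay viable yet make poorer tumours, probably through a change in maturity. Your seed could be the crowded dish, leaving scattered values that you mistake for weak regulation.

Sensitive H. influenzae strains can yield RNA too variable for Q-PCR at their highest count, despite declining only slightly afterwards. For your species, that remains a suspicion. Test it by seeding at both 0.1 and 2 μg/ml, counting for an hour beyond harvest, and comparing RNA yields among replicates. If counts reproducibly sag, doubt the harvest sample too. Switch to the richer seed provided it sustains counts, steadies the RNA and still permits induction.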